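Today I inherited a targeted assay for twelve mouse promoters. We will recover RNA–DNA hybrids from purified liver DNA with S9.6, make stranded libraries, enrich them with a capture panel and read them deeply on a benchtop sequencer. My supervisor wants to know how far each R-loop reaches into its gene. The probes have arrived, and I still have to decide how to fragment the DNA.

Ordinarily I would use restriction enzymes, but deeper sequencing would just locate their cut sites more precisely. Reaching for S1 is no solution, as it can misreport a junction even after a short incubation. Whether it attacks the hybrid is unproven. My choice is mung bean nuclease, because it takes off the looped-out strand and cuts where hybrid meets duplex, keeping the hybrid recoverable. I will give each 100 µl reaction 5 U overnight at 37 °C, ahead of cleanup, sonication and S9.6. Stacked read starts will mark my endpoints.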